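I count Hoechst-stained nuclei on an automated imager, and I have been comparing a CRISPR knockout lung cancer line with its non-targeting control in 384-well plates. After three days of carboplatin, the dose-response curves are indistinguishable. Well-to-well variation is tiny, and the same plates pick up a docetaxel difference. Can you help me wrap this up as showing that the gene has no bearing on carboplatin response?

That conclusion needs a longer exposure. An arrested cell that will die later still has a countable nucleus, so three-day counts could miss substantial resistance. Neither your precision nor the docetaxel result shows that carboplatin had enough time.

Image parallel plates after 72 and 120 hours in three independent runs, adding lower doses and keeping untreated wells subconfluent. Normalize each line to its own untreated counts, then compare IC50(knockout)/IC50(control) between times. Evidence for masking is narrow, and applying it to imaging is an inference that these plates will check. Meanwhile, write "no difference detected at 72 hours."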